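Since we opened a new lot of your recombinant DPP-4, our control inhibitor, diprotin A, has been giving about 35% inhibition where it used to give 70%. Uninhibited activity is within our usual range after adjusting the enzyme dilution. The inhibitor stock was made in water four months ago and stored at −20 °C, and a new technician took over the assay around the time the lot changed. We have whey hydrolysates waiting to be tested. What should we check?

Check the preincubation time and order of addition first. Diprotin A is actually a slowly hydrolysed DPP-4 substrate, so longer contact with the enzyme destroys it and lowers inhibition without changing the uninhibited rate. Have the new technician walk through the assay against the old protocol, including the dilutions and substrate concentration, since extra substrate also weakens inhibition. Your drop corresponds to roughly a fourfold loss of apparent potency.

The next suspect is the inhibitor stock. Four months frozen is often fine, but repeated thawing, contamination or incomplete mixing after thawing can reduce the dose delivered. Make a fresh stock from powder and freeze single-use aliquots.

The lot could also contribute. If the adjusted dilution puts more active enzyme in each well, diprotin A will disappear faster, and an endpoint reading outside the linear range can hide that difference. Compare the specific activities on the certificates, and match lots by initial rate.

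One plate should separate these causes. Run old and fresh inhibitor from about 0.3 to 300 µM, with no preincubation and with 30 minutes, using both lots if any old enzyme remains. Keep substrate near Km and read kinetically for 10 to 15 minutes. Have both the new technician and an experienced colleague run your usual control too. Recovery without preincubation points to inhibitor turnover, recovery with fresh inhibitor points to the stock, and a difference between operators points to technique. If only the new lot fails at matched initial rates, send us both lot numbers and the curves so we can investigate.

Hold the hydrolysates until the diprotin A IC50 or usual control is back in range. If it stays variable, sitagliptin is a good control that the enzyme does not cleave. Whey peptides can also be DPP-4 substrates, so premix samples with substrate, start with enzyme and keep the timing fixed. Include an enzyme-free blank for each hydrolysate to correct for its background signal.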